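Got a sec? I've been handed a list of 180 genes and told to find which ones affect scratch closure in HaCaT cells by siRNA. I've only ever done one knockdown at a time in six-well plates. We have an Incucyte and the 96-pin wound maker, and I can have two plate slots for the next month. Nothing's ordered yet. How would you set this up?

I'd run one pool per gene across three 96-well plates, with two independent transfections, adding a third only if they agree poorly. Repeats reproduce off-targets too, so spare wells are better spent on new sequences. Six plates, two at a time for 48 hours, take under two weeks. Order today and try to shift your slots, since delivery could eat much of the month. Complex pools such as siPOOLs reduce seed off-targets, which plague migration screens. Pre-plated ON-TARGETplus pools are also reasonable, and can rank genes as reproducibly as averaging their four siRNAs run separately. That varies between labs, so use any spare slot to check both formats against another vendor's siRNAs on a subset.

Pilot reverse transfection in ImageLock plates with 0.15 or 0.3 µL RNAiMAX and 15,000, 20,000 or 30,000 cells per well. Use about 3 nM for complex pools or 10 nM total for conventional ones. Form complexes in 20 µL Opti-MEM for 15 minutes, then add 80 µL of cells. You want at least 70% knockdown and full confluence at 48 to 72 hours.

Give each plate 60 genes, eight scattered non-targeting wells, PLK1 to show delivery, and ITGB1 or EGFR as a positive control. Wound, wash twice and image every two hours in low serum. Don't let HaCaTs overgrow, because they tear off in sheets.

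Score relative wound density against each plate's controls when those are about half closed, flagging wells that started subconfluent. Retest the best 15 with two independent siRNAs, with and without mitomycin C (10 µg/mL for two hours before wounding) to separate migration from proliferation.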